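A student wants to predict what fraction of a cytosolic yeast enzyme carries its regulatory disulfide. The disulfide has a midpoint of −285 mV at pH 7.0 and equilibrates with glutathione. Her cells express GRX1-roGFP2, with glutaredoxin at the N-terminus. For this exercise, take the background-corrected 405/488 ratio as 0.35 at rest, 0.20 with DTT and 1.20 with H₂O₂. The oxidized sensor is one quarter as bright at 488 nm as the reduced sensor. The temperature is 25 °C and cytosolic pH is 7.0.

**Question 1. Which sensor midpoint should she use, and how could she confirm it?**

She should use about −290 mV, the value for GRX1-roGFP2 itself. The familiar −280 mV belongs to free roGFP2. The rule that catalysts leave equilibria unchanged does not justify borrowing it, because covalently adding a domain can alter the stability of the sensor's disulfide.

The shift has limited experimental support and no proven mechanism. To confirm it, she should equilibrate both purified proteins in parallel for 2–3 hours in degassed pH 7.0 mixtures of reduced and oxidized DTT, taking DTT's standard potential as −323 mV. She would measure endpoints in vitro and find the potential at which each protein is half oxidized.

**Question 2. What is the cytosolic glutathione potential?**

She first finds the sensor's degree of oxidation, with the brightness factor k equal to 0.25:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)] = 0.15/(0.2125 + 0.15) = 0.414

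This lies within the dependable range of roughly 0.1 to 0.9, so she can convert it:

E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7)

The pH term is zero here, and the result is about −294.5 mV. She should report the midpoint and pH beside it.

**Question 3. How much of the enzyme is oxidized, and what would the borrowed midpoint have predicted?**

For a two-electron disulfide with midpoint Em, the oxidized fraction is:

f = 1/{1 + exp[(Em − E)/12.85]}

With Em at −285 mV and E at −294.5 mV, about one third of the enzyme is oxidized. Using −280 mV for the sensor would have given −284.5 mV and a prediction of about one half. The error does not cancel, because she is comparing an absolute potential with another protein's independently determined midpoint. Her prediction also inherits a few millivolts of uncertainty from the sensor's midpoint, so she should quote it as approximate.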